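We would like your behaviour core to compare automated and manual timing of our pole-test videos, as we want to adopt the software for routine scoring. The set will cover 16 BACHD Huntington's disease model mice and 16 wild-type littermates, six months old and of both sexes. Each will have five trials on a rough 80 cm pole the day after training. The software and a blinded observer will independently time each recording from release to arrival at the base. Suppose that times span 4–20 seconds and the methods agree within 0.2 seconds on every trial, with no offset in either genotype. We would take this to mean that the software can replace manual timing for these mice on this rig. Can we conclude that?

I have 32 mice with five trials each, so 160 paired timings, and the claim is only that software can stand in for the observer with these mice on this rig.

Is 0.2 seconds close enough? It is 5% of the fastest descent and 1% of the slowest, and about the size of a human reaction time. It is also the worst disagreement, so the typical difference in a five-trial mean should be smaller. Against a 16-second spread, that is little. With no offset in either genotype, I see no route to creating or hiding a meaningful group difference.

BACHD mice tend to be heavier, and a larger silhouette could cross the finish boundary early. Covering 80 cm in 20 seconds averages 4 cm per second, so an extra centimetre could be worth a quarter of a second. But that would appear as a genotype offset, and there is none. Both sexes are included, and the limit holds for every animal. Weight could affect the descent itself, but it would do so whoever did the timing.

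What about pauses, awkward turns or a hand obscuring the release? A tracker confused by these would probably be wrong by a second or more. A good correlation could conceal such failures, whereas agreement on every trial cannot. Zero failures in 160 puts the rough 95% upper limit at 2% of trials if they are independent. If failures were entirely a property of particular mice, it would be nearer 9% of animals. So I can't promise that it will never fail, but it will have handled the whole cohort across a fivefold range of times.

Could the two methods agree for the wrong reason? They work independently and the observer is blinded, so neither is steering the other. They share the recording, but even 25 frames per second resolves 0.04 seconds, and any error in the video clock would equally affect the manual scoring being replaced. Both also measure the same interval, from release to arrival.

None of this undermines the inference. I would run the comparison as planned and, if the results are as described, adopt the software for timing these mice on this rig.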